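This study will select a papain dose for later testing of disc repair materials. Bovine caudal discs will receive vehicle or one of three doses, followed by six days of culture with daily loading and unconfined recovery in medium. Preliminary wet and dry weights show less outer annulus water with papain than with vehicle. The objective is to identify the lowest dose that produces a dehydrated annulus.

Doses will be judged against uncultured tissue, because vehicle outer annulus can swell and make a normally hydrated group appear dry. Each animal will contribute a randomly assigned disc sampled at dissection. We will compare every arm with this day 0 group, and each dose with vehicle, using animal as a block and multiplicity-adjusted intervals. A dose qualifies only if its outer annulus falls below day 0, so possibly none will. Because reports of swelling are few and inconsistent, a fresh-versus-vehicle pilot will first check it in our system.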